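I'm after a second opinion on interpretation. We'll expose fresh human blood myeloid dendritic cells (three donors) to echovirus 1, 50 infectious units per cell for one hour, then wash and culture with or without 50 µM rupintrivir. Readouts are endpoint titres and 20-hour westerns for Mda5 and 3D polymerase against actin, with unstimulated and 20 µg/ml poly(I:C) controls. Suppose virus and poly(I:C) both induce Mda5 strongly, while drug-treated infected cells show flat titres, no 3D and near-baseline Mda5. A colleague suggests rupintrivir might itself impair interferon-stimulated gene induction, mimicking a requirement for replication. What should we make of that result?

Let's start with where the drug acts. Rupintrivir inhibits the viral 3C protease, preventing the polyprotein processing needed for replication. We add it after exposure and washing, so both infected cultures receive the same particles, incoming RNA and any contaminants in the inoculum. Flat titres and absent 3D show that the block worked. Without replication, we lose the double-stranded RNA that drives interferon production and hence Mda5 induction.

For your colleague's explanation to hold, the drug would have to nearly abolish host sensing, interferon signalling or Mda5 synthesis. Admittedly, 50 µM is far above the concentration needed for antiviral activity. But rupintrivir is built around the viral protease's unusual substrate preference, has little activity against common host proteases and has no obvious target in that pathway. A slight off-target effect would not turn strong induction into baseline. Indeed, 3C itself antagonises innate signalling, so inhibiting it should, if anything, preserve a response to the incoming virus.

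We should therefore read the result as showing that strong Mda5 induction by echovirus 1 depends on replication, with the inoculum alone being insufficient. Our existing poly(I:C) control shows that the cells can respond, and adding poly(I:C) with rupintrivir would answer your colleague directly. We would expect induction to survive in that well. The conclusion concerns Mda5 expression, and does not by itself identify Mda5 as the sensor.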